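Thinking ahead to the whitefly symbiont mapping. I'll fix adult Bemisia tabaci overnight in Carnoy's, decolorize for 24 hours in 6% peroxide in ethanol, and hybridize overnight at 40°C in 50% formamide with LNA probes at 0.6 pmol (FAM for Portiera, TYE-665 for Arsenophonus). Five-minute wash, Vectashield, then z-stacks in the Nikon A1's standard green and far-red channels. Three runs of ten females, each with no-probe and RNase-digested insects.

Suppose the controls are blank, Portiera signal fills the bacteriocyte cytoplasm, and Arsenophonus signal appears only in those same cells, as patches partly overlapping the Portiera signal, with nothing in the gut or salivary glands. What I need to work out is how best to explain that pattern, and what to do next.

Let's imagine we conclude that both bacteria share the bacteriocytes and turn out to be wrong. What could our blank controls have missed? They argue against autofluorescence and probe sticking independently of RNA, but neither contains a bright, hybridized dye, so neither tests leakage between channels.

For leakage to explain the patches, FAM would have to contribute substantially in the far red. It peaks near 520 nm, while TYE-665 emits near 665 nm, and the standard channels separate them well. Leakage would also give us a dim copy of the whole green pattern. We instead have distinct patches with only partial overlap, so we can set that aside.

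Next, the Arsenophonus probe could bind Portiera rRNA, which would also disappear after RNase. LNA probes bind tightly and our wash is short, so the thought is reasonable. But again, that signal should follow Portiera throughout the cytoplasm, and the patchiness argues against it.

Finally, we could miss sparse bacteria elsewhere. Bright bacteriocytes show that the probes work in these insects, but a few cells in a gut or salivary gland are harder to detect. That limits us to saying that none were detected there, without weakening the positive localization.

Our best explanation is that Arsenophonus really lives alongside Portiera in the bacteriocytes, occupying pockets within the same cells, which fits their joint maternal transmission. The partial overlap most likely reflects neighboring bacteria blurred together, especially along z. Next we should go ahead with the three runs, score how consistently the cells contain both signals in individual optical sections, and report co-residence. If we want to extend the biology, we can follow bacteriocytes into developing eggs to see whether both symbionts travel together. The dyes and channels need no redesign.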